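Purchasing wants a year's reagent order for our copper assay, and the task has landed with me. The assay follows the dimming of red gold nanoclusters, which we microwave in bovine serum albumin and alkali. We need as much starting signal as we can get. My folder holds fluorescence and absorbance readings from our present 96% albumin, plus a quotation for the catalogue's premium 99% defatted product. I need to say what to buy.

A rushed order would treat "purer" and "defatted" as the same advantage. Leaving 96% albumin should bring the largest improvement, but stripping out fatty acids gives a little of it back. For use straight from the jar, I would specify at least 98%, not defatted. Since we want maximum signal, I will pair the quoted product with palmitic acid, budgeting 23 mg per gram of albumin, or six molecules per protein. Added in ethanol before or just after synthesis, it should lift quantum yield by around a quarter. That may vary by supplier, so I will test a sample against a solvent control before committing.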